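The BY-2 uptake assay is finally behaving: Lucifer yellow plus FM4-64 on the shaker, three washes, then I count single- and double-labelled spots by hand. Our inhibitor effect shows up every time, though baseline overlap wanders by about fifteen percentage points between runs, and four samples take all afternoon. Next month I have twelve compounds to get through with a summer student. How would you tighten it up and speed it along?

I'd automate the counting and standardise the timing, since overlap shifts as endosomes mature. Stagger dye additions, stop uptake with ice-cold medium, wash in mesh-bottomed inserts and image after a fixed delay. Keep culture age and density constant, say four days after subculture.

Batch-count in Fiji with ComDet, using fixed settings checked against your hand counts. Rerun some old images first: if the wander shrinks, it was the scoring.

The dyes may also cross the wall at different rates, creating single-labelled spots. Try loading them together on ice for 45 minutes so both arrive before uptake starts, then wash cold and warm up. Switch if overlap is higher and steadier at matched chase times, streaming recovers and your inhibitor still works.

Use multiwell plates, running four compounds at a time alongside vehicle and your known inhibitor. Compare each with that day's controls, which should absorb most remaining drift. Three independent repeats makes nine runs.

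Record spots per cell too, since blocking both dyes can leave percentage overlap unchanged. Have the student reproduce your inhibitor effect first, and check hits for viability with fluorescein diacetate.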